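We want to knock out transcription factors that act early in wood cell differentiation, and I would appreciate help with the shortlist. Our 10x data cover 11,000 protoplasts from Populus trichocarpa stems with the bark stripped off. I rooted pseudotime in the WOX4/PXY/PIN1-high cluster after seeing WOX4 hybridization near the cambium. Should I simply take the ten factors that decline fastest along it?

Verify the root first, or you may select late ray regulators. Stripping bark removes most initials, while rays express those markers and can stain near the cambium. Sequence microdissected rays, vessels and fibers, then assign endpoints where whole-transcriptome correlation and shared upregulated genes agree. If your root matches rays, make it an endpoint, trace endpoint genes backward to candidate ray and fusiform origins, and recompute pseudotime before ranking factors. Other groups' results are mixed, so check your own cluster, including whether it expresses the photosynthesis genes expected of rays.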